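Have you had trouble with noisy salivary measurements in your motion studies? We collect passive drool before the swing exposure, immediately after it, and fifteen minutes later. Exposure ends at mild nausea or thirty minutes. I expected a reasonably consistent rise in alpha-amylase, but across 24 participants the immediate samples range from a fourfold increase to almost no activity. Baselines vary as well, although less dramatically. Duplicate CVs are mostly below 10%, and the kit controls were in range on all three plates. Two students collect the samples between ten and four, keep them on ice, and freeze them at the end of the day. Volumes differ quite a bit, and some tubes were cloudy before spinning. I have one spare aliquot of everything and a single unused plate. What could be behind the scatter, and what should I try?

My best bet is uneven collection on top of real variation, which is large for amylase. Your controls make kit failure unlikely.

- Nausea changes saliva flow, and students' techniques differ. Plot results against volume and collector. In future, weigh timed two-minute collections and report output per minute too.
- Mild nausea can become retching or vomiting within seconds, and stomach acid inactivates amylase. Ask whether either happened before sampling, pH test the near-zero samples' spares, and exclude contaminated ones. If confirmed, stop future exposures before nausea.
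- Exposure length, nausea and time of day vary. Check log change from baseline against each, and narrow your booking window.
- Mucus causes dilution errors that duplicates from one dilution miss. Spin thoroughly and dilute independently.
- Very active samples can exhaust kinetic substrate and read falsely low. Look for high initial absorbance.

Use the spare plate for all three samples from six participants, including both extremes, in duplicate at standard and fourfold greater dilution. If corrected values match the originals, keep the uncontaminated results and model log activity.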